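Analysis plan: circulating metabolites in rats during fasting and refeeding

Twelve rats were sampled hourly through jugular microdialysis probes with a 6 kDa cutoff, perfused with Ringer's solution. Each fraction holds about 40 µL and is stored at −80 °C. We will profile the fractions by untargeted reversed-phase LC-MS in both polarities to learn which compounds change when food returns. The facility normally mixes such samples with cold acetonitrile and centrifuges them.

We will use the facility's normal preparation. Whole serum or plasma can benefit from being brought to 1% formic acid before acetonitrile is added, probably because acid frees metabolites that would otherwise precipitate with their carrier proteins. These fractions, however, were collected across a 6 kDa membrane. Albumin and the other carriers stayed in the bloodstream, so there is no bound pool in the vial for acid to release.

The work will follow these steps.

1. Thaw the fractions on ice and combine 5 µL from each into a quality control pool. Use unused Ringer's solution for blanks.
2. Transfer 25 µL of each fraction, pool aliquot or blank to a clean tube.
3. Add 100 µL of cold acetonitrile containing internal standards and vortex for 30 seconds.
4. Chill for 30 minutes and spin at 16,000 × g for 15 minutes at 4 °C. Little or no pellet is expected.
5. Dry equal volumes of supernatant and redissolve them in a fixed volume of starting mobile phase.
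6. Inject in random order in both polarities, with a pooled control about every eight injections. Divert the early salt front to waste.
7. Calculate each feature's coefficient of variation across the pools as 100 × standard deviation / mean. Remove features above 30% and those prominent in blanks.
8. Compare log intensities before and after refeeding with a model that accounts for repeated sampling of each rat, and control the false discovery rate.

Results will be reported as relative changes in unbound metabolites, since that is what the probes collect. Strongly protein-bound compounds may be faint or missing, and no treatment of the dialysate can bring back material that never crossed the membrane. If pooled controls vary too much, we will examine pipetting, salt suppression and instrument drift.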